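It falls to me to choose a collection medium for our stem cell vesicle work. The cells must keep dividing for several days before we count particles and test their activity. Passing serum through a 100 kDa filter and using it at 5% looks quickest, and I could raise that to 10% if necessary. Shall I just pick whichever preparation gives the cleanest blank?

A clean blank says nothing about growth. The filter takes most of the protein, and stem cells can slow even at 10% while staying viable. Whether they miss growth factors or something else, I want serum that keeps them dividing. Precipitation does that for adipose stem cells and removes about as many particles. I will incubate serum with 10% polyethylene glycol 6000 overnight at 4°C, centrifuge for 30 minutes at 1,500 × g and feed the sterile-filtered supernatant at 5%. I will keep it if cell counts hold and the polymer alone does nothing in our assay, and otherwise ultracentrifuge diluted serum.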